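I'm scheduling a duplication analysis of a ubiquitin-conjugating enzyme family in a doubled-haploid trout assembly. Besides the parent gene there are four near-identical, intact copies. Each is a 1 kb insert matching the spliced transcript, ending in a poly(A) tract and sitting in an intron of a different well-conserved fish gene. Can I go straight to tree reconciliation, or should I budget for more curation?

Most people would ask about alleles assembled twice, but a doubled haploid has only one haplotype to assemble.

A set of matching genes can also arise when a bigger vehicle multiplies. In shrimp, a large integrated DNA virus brings the same host-like gene to every insertion site, inflating the apparent family. For that to happen, the vehicle's other sequence must accompany each copy. Your inserts consist of just the transcript, with unrelated host genes around them, so there is no such vehicle. They have the usual marks of retrocopies.

Go straight to reconciliation with all five sequences, and record the four inserts as host duplicates arising by retrotransposition.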